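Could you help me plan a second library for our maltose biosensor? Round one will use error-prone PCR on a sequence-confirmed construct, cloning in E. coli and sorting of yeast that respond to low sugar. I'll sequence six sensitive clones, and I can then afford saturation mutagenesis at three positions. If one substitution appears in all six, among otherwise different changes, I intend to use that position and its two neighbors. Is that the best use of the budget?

Sequence about four random clones from the unsorted pool before ordering any primers. A substitution can already dominate such a library and reach every winner while adding little sensitivity, and confirming the construct does not rule that out. If the unsorted clones carry it, regard it as probable background and draw your candidates first from changes that differ between winners. If they lack it, leave it on the shortlist. Then build each candidate, including the shared one, singly in the verified sensor, and saturate the positions where a change improves the response to low maltose.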